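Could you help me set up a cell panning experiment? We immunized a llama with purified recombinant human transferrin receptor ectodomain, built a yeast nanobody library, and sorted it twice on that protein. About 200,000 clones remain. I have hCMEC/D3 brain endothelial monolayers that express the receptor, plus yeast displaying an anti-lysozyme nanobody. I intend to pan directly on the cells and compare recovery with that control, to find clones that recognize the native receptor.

Yeast recovered from a monolayer can be attached either to cells or to the matrix those cells deposit. This matters when a library was raised or sorted on tissue-derived membranes, which can carry matrix and enrich binders to it. Such pools call for subtraction on decellularized target-cell matrix in every round, and an irrelevant clone will not expose the problem.

Your immunization and both sorts used a purified recombinant protein, so neither supplied tissue matrix. Direct panning with your anti-lysozyme control is appropriate.

1. Grow the cells to confluence in six-well plates. Induce the pool and the control, and confirm that both display their nanobodies.
2. Block the monolayers for 30 minutes in PBS with 1% BSA. Use this buffer at 4°C for all binding and washing.
3. Add about 8 × 10⁶ yeast per well. Tenfold coverage of your pool takes 2 × 10⁶, so one well is enough. Give the control its own well at the same density.
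4. Rock gently for two hours, remove unbound yeast, and wash three times without lifting the cells.
5. Scrape each well into SD-CAA medium. Plate dilutions of the inputs and outputs, and regrow the remaining library output.
6. Calculate recovery as yeast recovered divided by yeast applied. Reinduce and repeat until the pool clearly exceeds the control.
7. Pick and sequence colonies, then test each unique clone on monolayers.
8. Produce the positives as soluble nanobodies and stain live cells. Confirm that the signal falls when the receptor is knocked down, and stain brain sections if you need binding in tissue.

You can read rising recovery over the control in the usual way, as enrichment for clones that recognize the receptor on cells. There is no reason to spend a week making matrix plates.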